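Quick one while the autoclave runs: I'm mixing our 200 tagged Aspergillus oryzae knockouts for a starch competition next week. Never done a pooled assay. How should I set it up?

I'd compete the pool on starch and glucose in parallel, then compare each tag's change in frequency. This assumes unique, sequenceable barcodes and purified homokaryons.

1. Grow strains separately, harvest conidia in 0.05% Tween 80, filter through Miracloth and count. Start now, since sporulation takes five to seven days.
2. Mix equal numbers, ideally including several tagged neutral strains and an amyR knockout. Freeze glycerol aliquots and three starting samples.
3. Spread four plates per carbon source with about a million conidia each, using minimal agar with 1% soluble starch or glucose. Grow at 30°C and harvest the new conidia. Liquid-grown mycelium can give much noisier scores, possibly because lucky germlings dominate. Check replicate agreement in a pilot, since plates may help less with A. oryzae's multinucleate conidia.
4. If submerged growth is your subject, use flasks instead, with 50 mL at 100,000 conidia per mL. Shake at 30°C and 200 rpm, harvesting before carbon runs out, roughly 24 to 48 hours. Pilot the timing with the parent, using iodine to follow starch loss.
5. Mix each plate's conidia before extraction. For flasks, freeze-dry and grind each whole culture, because individual pellets differ in composition.
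6. Amplify tags from about 100 ng DNA for 22 to 25 cycles, include a water control, and aim for 500 to 1,000 reads per strain.
7. Normalize to neutral strains or the median, and compare starch with glucose, which filters out general sporulation defects.

Secreted amylases are shared, so neighbours can rescue knockouts that cannot digest starch. If those are your main interest, spot strains individually on starch agar and measure iodine halos relative to colony size.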